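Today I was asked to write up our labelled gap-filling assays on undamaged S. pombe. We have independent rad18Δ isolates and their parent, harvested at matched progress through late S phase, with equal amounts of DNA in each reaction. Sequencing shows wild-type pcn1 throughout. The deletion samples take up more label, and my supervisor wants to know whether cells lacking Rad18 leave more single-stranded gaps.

Could a faulty clamp explain this? That would worry me with pcn1-K164R, which seems partly defective: rad18Δ does not reproduce its slow bulk replication, and neither rad18Δ nor loss of the SUMO ligase Pli1 reproduces its lower bound Polε. But all my strains have normal pcn1, so the ordinary comparison stands. I will subtract background, compare label per unit DNA across isolates and report the difference with its uncertainty. Extra gaps would fit the subtle effects of losing ubiquitylation, alongside lagging late regions and less loaded PCNA. Reports vary between labs, so I will check with S1 nuclease.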